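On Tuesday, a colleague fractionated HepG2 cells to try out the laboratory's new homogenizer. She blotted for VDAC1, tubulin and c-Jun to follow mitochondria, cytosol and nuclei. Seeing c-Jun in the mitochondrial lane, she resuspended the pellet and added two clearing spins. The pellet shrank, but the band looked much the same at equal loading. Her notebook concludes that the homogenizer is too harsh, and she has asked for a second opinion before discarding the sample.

A band in a mitochondrial lane comes from protein that belongs to the mitochondria, protein in material that sedimented alongside them, or both. In HepG2 cells, c-Jun has a mitochondrial pool, as does Jun-D. That pool follows the organelles through every spin, which could explain why she lost material without losing signal. Her blot therefore cannot convict the homogenizer, although the band's persistence does not clear it either.

She should keep the sample and obtain a histone H3 antibody, which follows nuclear chromatin itself. I would rerun all three fractions at 18 µg per lane, retaining the dye front and using a 0.2 µm membrane to catch this small protein.

The nuclear lane must show strong H3 for the test to count. If a long exposure then shows no more than a trace in the mitochondrial lane, with enriched VDAC1 and weak tubulin, she can use the preparation with its c-Jun band. If H3 is plainly present, her suspicion has support, and she should break the next batch of cells more gently.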